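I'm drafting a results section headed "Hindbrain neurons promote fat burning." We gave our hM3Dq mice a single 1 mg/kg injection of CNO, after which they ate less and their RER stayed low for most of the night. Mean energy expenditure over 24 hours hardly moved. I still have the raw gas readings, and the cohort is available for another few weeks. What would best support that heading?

Your daily mean could be concealing a torpor-like episode. Strong activation can depress expenditure for just a couple of hours while RER remains low far longer, so fat's share can rise without more fat being burned.

Reopen the raw files today. With gases in ml/h, plot hourly expenditure in kcal/h as (3.941 × VO2 + 1.106 × VCO2)/1000, and fat oxidation in mg/h as 1.67 × (VO2 − VCO2).

The most valuable use of your remaining weeks is weaker activation. Compare 0.03, 0.1, 0.3 and 1 mg/kg against vehicle, adding thermal images at baseline, 2 hours and 24 hours. Rest your claim on the lowest dose that shifts RER with neither cooling nor an expenditure dip. That may be near 0.03 mg/kg, although the figure is not established across circuits.

At that dose, withdraw food an hour before a daytime injection and see whether RER falls below the vehicle plateau, since eating less lowers it anyway.

If you cannot repeat the work, change the heading, give the dose and say that torpor-like suppression remains possible.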